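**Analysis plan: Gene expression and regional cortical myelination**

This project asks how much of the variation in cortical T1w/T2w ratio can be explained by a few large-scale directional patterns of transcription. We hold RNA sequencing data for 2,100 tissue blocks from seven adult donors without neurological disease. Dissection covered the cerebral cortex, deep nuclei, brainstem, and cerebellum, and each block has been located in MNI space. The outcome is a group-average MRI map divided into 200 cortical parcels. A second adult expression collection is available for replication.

**Main decision.** Gradients will be estimated from every sampled structure, although the outcome is cortical. Cortex varies relatively little in expression, and its trends may be portions of longer axes. Excluding other tissue early would discard contrasts that help orient those axes and could weaken our account of myelination.

**Procedure.**

1. We will adjust for donor across all blocks together. We will not normalize within structures, which would remove the contrasts of interest.

2. Centered expression will form X. Standardized (|x|, y, z) will form Y, with the absolute value pooling the hemispheres.

3. We will fit partial least squares to predict Y from X. Repeated tenfold cross-validation within 70% of blocks will determine the component count, expected to be about three. We will assess prediction in the remaining 30% and separately in withheld donors.

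4. We will refit on all 2,100 blocks and obtain T = XR from the rotation matrix R. We will inspect the scores for rostral-caudal, dorsal-ventral, and medial-lateral organization.

5. Restriction to cortex first occurs at this stage. Cortical scores will be spread over the surface by distance weighting, with smoothing tuned on withheld scores, and averaged in the 200 parcels.

6. Assuming three components, the outcome model will be T1w/T2w = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error.

7. Since smooth maps can agree through location alone, we will evaluate this model against spin rotations and a regression on parcel coordinates.

8. We will refit using genes shared with the second collection, score its samples, and correlate regional scores between collections.

**Control and limits.** The expected benefit rests on a single atlas and could partly reflect sample size. We will therefore repeat the pipeline using only cortex and bootstrap the R² difference, adding a whole-brain subsample matched to the cortical block count. Any developmental origin for the gradients will be presented as interpretation.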